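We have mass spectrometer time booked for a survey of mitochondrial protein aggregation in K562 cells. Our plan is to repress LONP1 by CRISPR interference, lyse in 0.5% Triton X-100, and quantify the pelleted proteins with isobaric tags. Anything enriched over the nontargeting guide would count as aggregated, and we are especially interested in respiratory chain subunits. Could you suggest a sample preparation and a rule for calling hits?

Sonicate the lysates in detergent before you pellet anything, and call hits from those samples. The spectrometer measures whatever the spin delivers, so it shares a blot's weakness. After LONP1 depletion in human cells, the respiratory subunit COX2 pellets from mild Triton extracts, yet sonication reduces that pellet signal. CLPX and TID1, both matrix proteins, remain insoluble. Your present design could give these different behaviors the same name.

1. Extract replicate cultures for both guides on ice for 15 minutes in 0.5% Triton X-100, 300 mM NaCl and 50 mM Tris, pH 7.5.
2. Hold back part of each extract unsonicated. Give the rest eight 5-second pulses on ice.
3. Spin everything in a microcentrifuge at 14,000 rpm for 15 minutes at 4°C, and collect the supernatants.
4. After two PBS washes, dissolve each pellet for an hour in its original lysate volume of 8 M urea with 1% SDS.
5. Blot a little to confirm that CLPX remains in the sonicated pellet from depleted cells. If it has gone, try reducing the power first.
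6. Take equal volumes of pellet and supernatant through detergent removal, digestion and labeling. Avoid scaling the fractions to equal total signal, which would distort the partition.
7. Compute pellet/(pellet + supernatant) for each protein, and compare the guides. Tabulate totals separately, because COX2 also becomes less abundant.

Judge each subunit on its own data, since other membrane proteins need not follow COX2. Release could reflect either better extraction or fragmented aggregates, so a released protein would need ultracentrifugation or a native gel of the supernatant before you called it unaggregated.

Make your main hit list the strongly insoluble proteins, whose excess over control survives sonication. Put the released ones in a second table as detergent-insoluble but sonication-sensitive.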